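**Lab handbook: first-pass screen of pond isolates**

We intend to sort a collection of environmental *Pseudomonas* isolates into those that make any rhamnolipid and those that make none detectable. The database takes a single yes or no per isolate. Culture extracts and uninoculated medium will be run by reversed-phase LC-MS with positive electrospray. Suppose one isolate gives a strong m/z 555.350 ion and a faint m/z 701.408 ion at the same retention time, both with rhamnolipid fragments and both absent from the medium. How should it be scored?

1. **Match the masses and fragments.** These ions fit the sodium adducts of Rha-C10-C12 and Rha-Rha-C10-C12, and their MS/MS spectra support membership in the rhamnolipid class.

2. **Check the medium control.** Neither ion is present there, so the signal can be attributed to the culture.

3. **Consider what the answer will be used for.** A pair like this needs care when individual congeners are to be named. In an Arctic *Pseudomonas*, faint di-rhamnolipid signals accompany the corresponding mono-rhamnolipid peaks, although NMR of the purified material detects only the mono form. This database records only whether any rhamnolipid is made.

4. **See whether the interpretation could change the score.** If the lighter ion is a fragment, the isolate makes a di-rhamnolipid. If the heavier ion is an artifact, it makes a mono-rhamnolipid. If both are real, it makes both. Every reading gives the same answer.

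5. **Score the isolate normally.** Extra gradient development or purification for NMR would add nothing to this decision. Enter "yes" and move to the next extract.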